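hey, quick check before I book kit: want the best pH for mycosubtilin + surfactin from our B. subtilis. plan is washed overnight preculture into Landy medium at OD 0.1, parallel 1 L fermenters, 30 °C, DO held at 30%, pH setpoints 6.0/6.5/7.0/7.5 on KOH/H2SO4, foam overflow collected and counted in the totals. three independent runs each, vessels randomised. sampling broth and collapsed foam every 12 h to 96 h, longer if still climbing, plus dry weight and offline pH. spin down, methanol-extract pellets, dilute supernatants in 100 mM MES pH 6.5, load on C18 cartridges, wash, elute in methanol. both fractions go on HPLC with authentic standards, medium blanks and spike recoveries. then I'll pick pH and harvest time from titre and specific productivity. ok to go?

The main thing that could spoil a pH comparison like this is pH changing how much product you recover, which would look like a change in production. An ordinary supernatant assay assumes the product stays dissolved in the vessel, and these lipopeptides often don't. Surfactin becomes less soluble as its carboxyl groups protonate, while mycosubtilin can aggregate and sediment with the cells. However, your range sits above the pH where surfactin precipitates heavily, and the methanol extraction recovers material that spins down.

Both compounds also concentrate in foam, so broth alone could make your best producer look poor. You are collecting and assaying the overflow, which closes that gap. Foam carries out cells and liquid too, but sampling both streams with dry weights gives you what you need to express total product against total biomass.

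The cartridges could introduce a bias if surfactin arrived in different charge states from different fermenters. Diluting in 100 mM MES brings the samples to a similar loading pH, the fatty chains give strong retention on C18, and spike recoveries would expose losses. Authentic standards and medium blanks deal with identifying the two families of homologues against the background.

On the culture side, KOH avoids the extra nitrogen that ammonia would supply unevenly across setpoints, and having acid available covers the alkaline drift as glutamate is consumed. Holding dissolved oxygen matters because oxygen supply can shift the balance between the two products, while offline pH would reveal a fouled probe. A slower culture could be mistaken for a less productive one at a fixed endpoint, but your extendable time course handles that and should also show any late product loss.

I'm fairly confident that the risk of a misleading ranking is low, because the plan already follows the product everywhere it is likely to go. The two compounds may favour different setpoints, which your measurements would show. Go ahead and book the kit as planned.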